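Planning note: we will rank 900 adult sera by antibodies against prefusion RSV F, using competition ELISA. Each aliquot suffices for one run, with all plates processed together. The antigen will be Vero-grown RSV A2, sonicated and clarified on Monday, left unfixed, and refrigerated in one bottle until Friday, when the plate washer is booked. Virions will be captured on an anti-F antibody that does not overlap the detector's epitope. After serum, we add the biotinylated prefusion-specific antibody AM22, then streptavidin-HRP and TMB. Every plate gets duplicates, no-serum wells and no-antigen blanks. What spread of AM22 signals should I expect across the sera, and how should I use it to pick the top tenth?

Let's start with what makes the signal. AM22 binds the apex of prefusion F, so a serum rich in competing antibodies gives a low reading. Nearly all adults have had RSV repeatedly, so we expect a continuous range of inhibition with few true negatives. Its width depends on serum dilution and on how much AM22 binds without serum, and we cannot put numbers on it yet.

The capture antibody doesn't overlap AM22, so direct interference is unlikely, and duplicates and per-plate controls handle ordinary pipetting and plate variation. The antigen is harder to dismiss. Native prefusion F is metastable and flips irreversibly to the postfusion form, which AM22 doesn't recognize. We are sonicating it and then leaving it unstabilized for four days. Refrigeration slows conversion, and how much would survive is a guess, but RSV keeps poorly in the fridge. Capture could still work well while the detector's epitope disappears.

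Does using one bottle rescue the ranking? It makes the loss uniform, so a modest loss would cancel on normalization. A large loss would push every well toward the blank, and our top tenth would be mostly noise. The no-serum wells would reveal this, but only after all 900 aliquots were spent.

So the risk is a compressed, unrankable spread, and we shouldn't stake the only run on Monday's bottle. We should switch to prefusion-stabilized recombinant F that our capture antibody binds. Before opening any study aliquots, we should run one hand-washed plate with spare adult sera to confirm a strong AM22 signal and choose a dilution at which the best competitors remain above background. Then we subtract blanks, calculate inhibition as one minus the ratio of each serum's mean signal to its plate's no-serum signal, and take the 90 highest as the strongest AM22 competitors.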